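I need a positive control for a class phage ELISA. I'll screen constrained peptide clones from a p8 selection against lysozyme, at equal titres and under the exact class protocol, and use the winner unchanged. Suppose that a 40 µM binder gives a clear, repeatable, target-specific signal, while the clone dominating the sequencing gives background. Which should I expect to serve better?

Unequal phage input could distort the ranking, but you are matching titres. The subtler issue is judging everything at one sensitivity, which lumps faint responders together with inactive ones. Your dominant clone may indeed bind below the ELISA's limit. In an affinity maturation project, it could even be the best parent, and you would test it by competition and mutational selection before diversifying its untouched loops on p8.

Hidden binding matters only if you could make use of it, however. Your control must give a signal, unmodified, in this very assay, and an undetectable binder fails that requirement just as a nonbinder does.

Expect the 40 µM clone to serve better. Prepare the class stock from it, and set the dominant clone aside without further tests.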